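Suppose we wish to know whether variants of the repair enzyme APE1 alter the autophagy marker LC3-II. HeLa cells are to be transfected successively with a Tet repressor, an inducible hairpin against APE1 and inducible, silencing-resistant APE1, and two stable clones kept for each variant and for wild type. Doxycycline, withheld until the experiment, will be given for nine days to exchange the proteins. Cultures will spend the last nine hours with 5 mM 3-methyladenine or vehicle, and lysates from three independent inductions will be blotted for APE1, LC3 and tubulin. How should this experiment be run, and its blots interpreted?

Three rounds of selection give the clones a long time in culture, so we might wonder whether they will have adapted to their APE1 variants before we begin. That would require appreciable expression of the variant, or loss of the native protein, during selection. Here both the hairpin and the replacement are repressed until doxycycline is added, and any slight leak occurs against a full supply of normal APE1. There is therefore little pressure for variant-specific adaptation. Chance differences between clones remain, but these would be unlikely to recur in both clones of a variant and to appear only on induction. The design can answer the question.

Grow the clones in tetracycline-free serum at similar passage numbers. Induce for nine days alongside uninduced cultures, renewing doxycycline about every two days and splitting so that all finish at similar, subconfluent density. Add 3-methyladenine or vehicle for the last nine hours, harvest together, and resolve the lysates on a gel of about 15%, with wild type on every blot.

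Read the APE1 blot first, to confirm that the exchange has occurred and that replacement levels are comparable. Then quantify LC3-II, the faster-migrating LC3 band, against tubulin within the linear range. Express each induced culture relative to its uninduced partner, and show the three inductions separately for each clone.

The vehicle lanes give steady-state LC3-II, which reflects both formation and clearance of autophagosomes. The treated lanes show whether a variant changes the response to 3-methyladenine, which over nine hours in complete medium can raise LC3-II, although it suppresses starvation-induced autophagy.

Run the experiment as planned, and conclude that a variant alters LC3-II if both its clones differ from the wild-type clones in the same direction across the three inductions.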